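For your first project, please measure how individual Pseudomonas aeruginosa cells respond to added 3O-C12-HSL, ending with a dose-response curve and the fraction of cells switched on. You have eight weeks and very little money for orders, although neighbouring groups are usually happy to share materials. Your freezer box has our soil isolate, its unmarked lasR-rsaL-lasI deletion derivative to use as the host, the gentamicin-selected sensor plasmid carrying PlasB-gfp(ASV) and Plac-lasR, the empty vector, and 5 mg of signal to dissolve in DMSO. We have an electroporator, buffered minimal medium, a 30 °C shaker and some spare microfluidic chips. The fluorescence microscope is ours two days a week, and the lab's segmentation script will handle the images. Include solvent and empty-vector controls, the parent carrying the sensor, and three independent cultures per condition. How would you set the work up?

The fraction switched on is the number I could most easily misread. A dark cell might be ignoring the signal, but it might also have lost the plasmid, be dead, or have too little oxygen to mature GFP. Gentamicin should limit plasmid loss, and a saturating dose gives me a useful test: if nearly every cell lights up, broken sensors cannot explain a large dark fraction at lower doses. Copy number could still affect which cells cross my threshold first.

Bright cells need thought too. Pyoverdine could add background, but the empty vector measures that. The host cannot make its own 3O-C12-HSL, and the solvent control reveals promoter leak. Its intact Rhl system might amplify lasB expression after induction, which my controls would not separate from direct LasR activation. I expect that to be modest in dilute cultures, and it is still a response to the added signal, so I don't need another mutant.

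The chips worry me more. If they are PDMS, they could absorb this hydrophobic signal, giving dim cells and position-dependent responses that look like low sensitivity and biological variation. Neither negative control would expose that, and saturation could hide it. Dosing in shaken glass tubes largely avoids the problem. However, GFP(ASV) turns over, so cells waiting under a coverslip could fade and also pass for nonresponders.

Could anything leave every cell dark, whatever the dose? The host's only receptor comes from Plac-lasR, and a glowing parent cannot vouch for that because it has its own lasR. Reasoning only raises the doubt. It took an experiment to show, on limited evidence and with mixed results from other labs, that a lasR mutant can stay completely dark despite carrying Plac-lasR, possibly through weak promoter activity. Lac promoters work in other Pseudomonas setups, so I must test this combination.

I'll borrow a lasI-only mutant and first compare it with my deletion host, both carrying the sensor, after about six hours with solvent, 1 µM or 10 µM signal. If only the strain with chromosomal lasR lights up, I'll use it and report the change of background.

I'll then dose three independent cultures in glass from 1 nM to at least 10 µM, with constant DMSO and the requested controls. Staggered samples will go onto fresh agarose pads, and I'll report intensities and the fraction above the solvent control's 99th percentile.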